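Anyone studying kinases would assume that a "kinase-dead" mutant does no catalysis. But the K78I version of the enzyme LKB1 restores gene expression in tumour cells lacking LKB1, probably because its remaining activity suffices. That function then looks falsely independent of catalysis.

Fly geneticists meet something similar. Transgenes for several Wnt signals kill injected animals even without the activator meant to turn them on, probably because a trickle of such potent products derails development. In both cases, something labelled inactive apparently does enough to matter.

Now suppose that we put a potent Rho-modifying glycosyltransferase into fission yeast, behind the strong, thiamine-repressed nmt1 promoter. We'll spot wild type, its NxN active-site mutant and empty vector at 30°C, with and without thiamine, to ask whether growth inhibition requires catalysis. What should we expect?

We are relying on a small mutation and a repressed promoter, and either can leave activity that abundance or sensitivity magnifies. NxN is our K78I, and nmt1 is our fly promoter. So suspect that induction will stop both strains, hiding the role of catalysis, and that thiamine won't fully protect wild type.

For fission yeast, that is only a suspicion. In budding yeast with GAL1, wild-type enzymes of this kind can inhibit on repressing glucose, while on galactose even NxN prevents growth. The repressed plate then holds the answer, and the induced tie cannot show that catalysis is dispensable. To check here, preculture with thiamine, match densities, and spot fivefold dilutions under both conditions. Read the thiamine plate first, as an experiment. Poor growth of wild type alone would support catalytic dependence. If both grow normally, use the induced comparison.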